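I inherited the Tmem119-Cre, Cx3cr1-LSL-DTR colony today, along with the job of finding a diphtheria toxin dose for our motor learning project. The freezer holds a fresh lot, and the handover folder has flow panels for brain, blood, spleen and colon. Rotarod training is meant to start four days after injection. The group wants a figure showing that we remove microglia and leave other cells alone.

What else could carry the receptor? Those panels only cover the customary organs, so I should first look up both genes in a whole-body atlas. Lung goes on my list regardless, because its interstitial macrophages actively express Tmem119 and Cx3cr1 in adults. I will trust current expression over lineage labeling, which overpredicts killing.

My instinct is to push the dose until the brain responds. But those lung cells go at around a tenth of that amount, so I would pass their threshold without noticing. That ratio is rough, and I need to check it with our lot. I'll give single injections of 0, 50, 150 and 500 ng, and also treat receptor-negative littermates.

Timing matters too, since the lung refills in about a week. I'll take brain and peripheral organs together on days 1, 3, 4 and 7. I need absolute counts of CD64-positive interstitial macrophages, with the plentiful alveolar cells gated out first.

If nothing hits microglia alone, I'll propose a low-dose rotarod group, once I've confirmed lung loss with intact microglia across training. I don't know whether lung loss affects performance, and that group would help me find out.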